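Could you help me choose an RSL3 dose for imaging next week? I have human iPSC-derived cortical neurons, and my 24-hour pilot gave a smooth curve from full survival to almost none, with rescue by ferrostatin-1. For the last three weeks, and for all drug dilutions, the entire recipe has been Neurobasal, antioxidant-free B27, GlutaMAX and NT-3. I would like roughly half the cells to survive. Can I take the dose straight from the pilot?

Yes, you can. I would hesitate if your medium contained β-mercaptoethanol, because that thiol can mask RSL3 killing even with antioxidant-free B27. Findings vary between labs, so check with and without it if you ever adopt such a recipe. Your ingredient list has no thiol additive, so the pilot stands.

Calculate viability as 100 × (treated − blank) / (vehicle − blank), fit the curve, and take the dose giving 50% survival. Keep the medium, density and exposure time unchanged, and include vehicle and 1 µM ferrostatin-1 rescue wells.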